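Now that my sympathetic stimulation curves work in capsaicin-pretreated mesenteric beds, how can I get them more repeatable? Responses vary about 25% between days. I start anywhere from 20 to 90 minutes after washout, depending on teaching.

Fix the interval between washout and the first stimulation, as that is the likeliest source of variation you can remove. At 20 minutes the bed may still be recovering from capsaicin and the peptide it released, while by 90 minutes its constrictor sensitivity has often drifted upwards. In rat mesentery, that peptide, CGRP, can also suppress endothelial NO production over the first hour, which may weaken a brake on constriction. I'd use 60 minutes every time, and on teaching days schedule the capsaicin so that the wait falls during your class. If only 90 minutes fits, use that throughout, and keep the time since dissection similar too.

First plot your existing responses against the interval. A trend supports timing as the cause, whereas a flat scatter points to the other items here, which I'd tackle in order.

1. Normalise for differences between beds. Give a fixed noradrenaline bolus after each curve and express nerve responses relative to it, keeping the raw mmHg as well. If a treatment could alter adrenoceptor responses, use a KCl reference instead.

2. Condition the preparation. Give a test train, such as 16 Hz for 10 seconds, every five minutes until two successive responses agree within 10%. Then keep the frequency order and spacing constant.

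3. Standardise the stimulus. Keep the electrodes clean and in the same position, and check once that the voltage is supramaximal, so that small changes in contact matter less.

4. Check the perfusion. Measure flow by collection and temperature at the cannula each day, and keep the bubble trap filled, because air damages the endothelium and enlarges constrictions.

To separate the causes, compare the nerve and noradrenaline responses. If they vary together, look at the bed or the perfusion. Normal acetylcholine relaxation won't exclude NO loss, because prostanoids compensate, so if you suspect it, see whether the trend with interval flattens with 100 µM nitro-L-arginine present throughout. If only the nerve response varies, look at the electrodes and the pretreatment, keeping the capsaicin concentration and exposure identical.

Some of that 25% is ordinary variation between rats and will remain. If it still obscures your effect, run control and treatment curves in the same bed, with separate vehicle time controls.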